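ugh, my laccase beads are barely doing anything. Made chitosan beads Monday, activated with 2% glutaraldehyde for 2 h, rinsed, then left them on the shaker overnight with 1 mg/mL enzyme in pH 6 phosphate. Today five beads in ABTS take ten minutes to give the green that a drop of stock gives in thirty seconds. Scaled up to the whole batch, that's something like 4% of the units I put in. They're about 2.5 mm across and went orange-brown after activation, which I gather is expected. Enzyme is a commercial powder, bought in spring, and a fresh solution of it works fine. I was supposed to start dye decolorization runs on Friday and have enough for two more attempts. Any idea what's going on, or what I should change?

My best bet is that the beads are too big and too heavily crosslinked, although your assay may also be underselling them. The orange-brown color is normal. Before using another attempt, check these on the existing batch:

1. Diffusion is limiting the rate. In a 2.5 mm bead, ABTS and oxygen mostly reach enzyme near the surface. Crush five and compare them with five intact beads, both well stirred. A big jump means you need smaller beads.

2. The green product is sticking. Oxidized ABTS is negatively charged and binds chitosan, so look for green or darkened beads. Add enzyme-free beads to already green solution, and if it fades, judge activity with 2,6-dimethoxyphenol instead.

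3. Glutaraldehyde inactivated the enzyme. Large beads carry plenty through a quick rinse. Assay the overnight supernatant if you kept it. Little activity there or in crushed beads points to inactivation, so activate more gently and wash longer.

4. The enzyme never bound. In that case, most of the units will still be in the supernatant. Commercial powders can contain competing additives, so desalt the solution and couple at pH 7.

Unless those checks point elsewhere, make roughly 1 mm beads with a fine needle, activate with 0.5% glutaraldehyde for an hour, and give them five or six ten-minute washes. Couple gently overnight at 4 °C, keeping the supernatant, washes and a bead-free enzyme control. Split one attempt's enzyme into small tubes so you can also try 0.1% glutaraldehyde and a fivefold lower loading, then spend the last attempt on the winner.

If that fails, adsorb the enzyme onto unactivated chitosan at pH 5.5 to 6, which suits most fungal laccases, and accept some leaching.

Friday may still work, since even 4% could decolorize dye over several hours. Try your current beads tonight alongside heat-killed ones, because chitosan adsorbs many dyes well enough to pass for enzyme activity.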